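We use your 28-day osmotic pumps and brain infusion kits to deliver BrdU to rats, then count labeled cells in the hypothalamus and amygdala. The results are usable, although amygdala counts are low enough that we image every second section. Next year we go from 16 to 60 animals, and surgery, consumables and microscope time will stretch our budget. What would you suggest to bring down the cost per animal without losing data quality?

The biggest saving would be replacing pumps with BrdU in drinking water, which eliminates surgery and hardware. It may also raise your amygdala counts, since ventricular BrdU seems to reach lateral regions poorly.

1. Pilot 0.8 to 1 mg/ml in four to six rats against your pump results, comparing each region separately. Use dark bottles, refresh every two to three days, and track intake and weight.
2. If intake varies, try daily injections of 50 mg/kg intraperitoneally. Either route may label fewer hypothalamic cells than ventricular infusion, so choose one for the whole study.
3. Keep every second amygdala section unless counts rise, but subsample existing hypothalamic data to see whether every fourth to sixth suffices.
4. Scan at 10x or 20x widefield, count in QuPath with manual checks, and reserve confocal for double labeling.

If the pilot loses too much hypothalamic signal, keep the pumps for that region, request volume pricing and batch surgeries. Pumps cannot be reused. For the amygdala, stay with systemic dosing unless the pumps label it comparably.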